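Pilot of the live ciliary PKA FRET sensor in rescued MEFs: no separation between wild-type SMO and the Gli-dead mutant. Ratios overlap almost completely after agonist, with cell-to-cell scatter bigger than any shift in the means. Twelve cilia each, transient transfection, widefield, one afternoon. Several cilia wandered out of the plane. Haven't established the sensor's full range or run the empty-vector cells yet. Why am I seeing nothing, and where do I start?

Most likely noise is swamping any difference, so this pilot can't judge the mutant. Start by measuring the sensor's range in the same cilia: baseline, 10 µM forskolin plus 100 µM IBMX, then 30 µM H89.

- If the range is barely above noise, fix imaging first. Use focus lock, short z-stacks, local background subtraction and flat cilia with moderate expression, normalising each to its baseline.
- If the range is good, basal PKA may be too low to reveal inhibition. Compare wild type with empty vector under submaximal forskolin, after a few hours of agonist.
- If those separate, the mutant may still inhibit PKA and fail elsewhere. Gli-dead W622A/R632A/R633A can still suppress a ciliary phospho-VASP reporter, whereas A635S suppresses it less. This may not hold in your system, so run A635S alongside and measure Gli1 in parallel.

Aim for 30 to 50 cilia per condition across three days. If scatter persists, use stable sensor expression or fixed ciliary phospho-VASP staining.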